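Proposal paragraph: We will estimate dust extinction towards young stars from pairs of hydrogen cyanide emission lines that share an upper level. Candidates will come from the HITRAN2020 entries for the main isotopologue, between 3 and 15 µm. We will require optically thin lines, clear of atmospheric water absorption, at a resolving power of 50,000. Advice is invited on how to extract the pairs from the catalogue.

Review: The method depends on two records referring to the same thing, and the obvious evidence for that is a matching pair of labels. But a label can be wrong while every number beside it is right. Matching then unites strangers and separates true partners, and the output looks perfectly orderly.

Your intrinsic line ratio is independent of excitation only if both lines really leave the same level. The catalogue conveys upper J through the P/Q/R letter, so one wrong letter brings two different populations into the ratio. You would attribute the resulting mismatch to dust, and could infer either too much or too little.

For this isotopologue and release, expect wrong branches on around 40% of fully assigned lines, with positions, intensities and lower states unaffected. Why is not known. Please make label repair the first task. Trace the parent list from the per-line references and set aside incomplete assignments. Match on exact lower state, wavenumber to 0.005 cm⁻¹ and intensity to a factor of two, using the same temperature and abundance conventions. Leave branch, upper J and upper parity out of the match, and vary the tolerances to confirm that it is unique and stable. Resolve each disagreement by finding the allowed upper level whose trusted energy reproduces E″ + ν. Select your pairs only after correcting branch and parity.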